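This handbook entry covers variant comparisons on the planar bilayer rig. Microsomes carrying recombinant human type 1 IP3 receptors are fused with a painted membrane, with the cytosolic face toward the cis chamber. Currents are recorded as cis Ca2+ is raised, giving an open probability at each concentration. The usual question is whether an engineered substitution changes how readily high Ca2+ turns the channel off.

1. Perfuse the cis chamber with Mg-free solution containing 100 µM Na-ATP and 1 µM IP3. This choice matters most. Millimolar free ATP is tempting for lively traces, but far exceeds the EC50 of about 150 µM and can make defective inhibition look normal.
2. Buffer Ca2+ with an appropriate chelator and measure it in every solution, because changing ATP changes Ca2+ binding.
3. Step through 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Low ATP moves the curve rightward, so continue higher if needed and replicate most where wild type turns off.
4. Run a second series at 5 mM ATP to establish ATP dependence. Confirm differences at 10 µM IP3, remembering that adjusting IP3 alone will not expose a concealed defect.
5. Fit each limb independently, since selectively weakened inhibition means extra activity at high Ca2+ with unaltered activation.
6. Include an IP3-free control to exclude unregulated opening.

Support for this effect is limited to one site, so let your two ATP series show whether your substitution behaves similarly.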